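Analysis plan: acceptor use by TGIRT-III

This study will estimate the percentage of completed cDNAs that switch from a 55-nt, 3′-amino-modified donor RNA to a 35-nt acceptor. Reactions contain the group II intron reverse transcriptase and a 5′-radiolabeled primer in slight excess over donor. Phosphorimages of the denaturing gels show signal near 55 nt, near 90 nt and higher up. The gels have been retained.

Crediting the whole 90-nt band to the acceptor could overstate switching. Jumps into blocked donors, internally or terminally, and free primer starting at template ends can also yield long products.

We will therefore sequence every longer region using acceptor-independent amplification and report 100 × Σ(I × a) / [U + Σ(I × c)]. Here I is regional intensity and U is completed, unswitched signal. Of each region's reads, fraction c begins with a properly primed, complete donor copy, and fraction a both does so and continues into acceptor. Because this estimator is unvalidated, we will check inferred donor-derived signal for rough agreement with a no-acceptor lane.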